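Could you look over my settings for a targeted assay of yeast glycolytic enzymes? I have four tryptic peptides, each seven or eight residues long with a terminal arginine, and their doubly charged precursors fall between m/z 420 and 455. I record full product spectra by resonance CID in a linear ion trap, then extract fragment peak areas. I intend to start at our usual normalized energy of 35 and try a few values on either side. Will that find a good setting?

Yes, keep that plan. Such peptides need a different starting point in the collision cell of a Q Exactive Plus, where the default energy probably destroys useful fragments. There, the search begins at the minimum direct energy of 10, and 10-12 usually wins.

You are using resonance CID, which selectively excites the precursor. Fragments fall out of resonance as they form and largely escape further activation, so that concern does not carry over. Try 30, 35 and 40, compare the areas of clean fragments, and keep the best value for each peptide.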